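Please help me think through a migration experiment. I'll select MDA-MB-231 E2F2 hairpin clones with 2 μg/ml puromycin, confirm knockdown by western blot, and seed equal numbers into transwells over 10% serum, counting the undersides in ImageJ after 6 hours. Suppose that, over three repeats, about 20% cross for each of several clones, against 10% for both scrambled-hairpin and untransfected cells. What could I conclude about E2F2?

Each seeded cell can remain on top, die, divide, or cross the membrane, and only those retained underneath reach the count. Division could inflate that number if knockdown altered proliferation. However, MDA-MB-231 cells double roughly every 25 to 35 hours, so six hours adds only about 15%. Producing a twofold difference would require an entire extra doubling within the assay, which is implausible. Growth differences beforehand are removed by seeding equal numbers.

Cells could also be lost through death or by dropping into the lower well. To explain the result, controls would have to lose about half of their potential count selectively. That is unlikely over six hours for this adherent line, particularly with serum supporting attachment underneath. Faster initial attachment could contribute to crossing, but is part of what a transwell measures.

Finally, the starting cells could differ for reasons besides E2F2. Agreement among several clones makes chance clonal variation unlikely, while matching scrambled and untransfected controls argue against effects of selection or hairpin expression. A shared off-target effect remains possible if all clones carry one sequence, and a second hairpin or resistant E2F2 rescue would settle that attribution.

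The supported conclusion is that E2F2 knockdown roughly doubles transwell migration toward serum, indicating that E2F2 normally restrains migration in these cells. Proliferation cannot account for it. The assay does not separate directional sensing from general motility, or establish effects on invasion or metastasis.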